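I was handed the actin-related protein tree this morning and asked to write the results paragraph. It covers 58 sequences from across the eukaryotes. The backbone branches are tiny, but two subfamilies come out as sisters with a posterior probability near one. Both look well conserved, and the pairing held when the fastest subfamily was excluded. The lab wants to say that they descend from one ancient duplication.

Their conservation bothers me. If faster subfamilies pull together, these two could be leftovers that share only ancestral residues. Excluding one fast subfamily leaves all the moderately fast ones in play.

Could I predict this pair from slowness alone? I need measures that ignore our topology. I'll tally unique substitutions in columns invariant in all but one or two sequences. Then I'll generate 100 random sequences with our alignment's length and mean composition, and see where each attaches separately under parsimony with 20 addition orders. They should favor divergent branches.

The repetition matters most. I'll discard whatever catches at least 5%, stems included, and rerun about four times to expose the next tiers. That cutoff is only a rule of thumb, so I'll use ranks as taxa dwindle. Relatives hide each other's changes, so I'll also redo both measures with each surviving subfamily's slowest sequence.

If our pair stays slowest, I'll write that it may be real but cannot be distinguished from artifact. Then I'll look at intron positions.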